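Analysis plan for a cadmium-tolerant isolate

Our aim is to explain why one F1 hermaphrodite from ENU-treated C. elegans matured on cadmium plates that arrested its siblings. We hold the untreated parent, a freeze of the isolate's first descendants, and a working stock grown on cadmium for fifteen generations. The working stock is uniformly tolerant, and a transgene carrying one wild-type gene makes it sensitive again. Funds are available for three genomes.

We will sequence all three stocks and draw candidates from the first freeze, subtracting parental variants. Heterozygous calls will stay, with no narrow window around 0.5, even if absent at generation fifteen.

Uniform tolerance and rescue cannot establish the founding genotype. Two recessive loss-of-function alleles may have protected the F1 jointly as heterozygotes. Cadmium could then have fixed the one that works alone when homozygous, allowing loss of a partner in an essential gene. Since this history has little documentation, we will accept it only if reconstructed double heterozygotes withstand the screening dose and single heterozygotes fail.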